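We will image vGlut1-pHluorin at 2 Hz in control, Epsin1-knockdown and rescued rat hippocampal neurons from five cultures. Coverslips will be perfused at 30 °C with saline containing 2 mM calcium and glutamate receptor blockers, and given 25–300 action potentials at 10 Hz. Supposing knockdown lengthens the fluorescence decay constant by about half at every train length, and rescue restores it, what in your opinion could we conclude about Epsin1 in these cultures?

I start with what the decay represents: the reporter has to be internalised, and the new vesicle then has to acidify. Could knockdown be slowing only the second step? Taking rough values of 15 seconds for the control decay and 3–4 seconds for reacidification, I would need to explain an extra 7 or 8 seconds. Reacidification would have to become about three times slower or more. That is not excluded, but it is a much less likely result of losing an endocytic adaptor than slower internalisation. A brief acid wash during the decay would show whether the lingering signal is on the surface.

Next I wonder about recording at 30 °C, since endocytosis is temperature sensitive. All three groups share that temperature, so cooling alone cannot create the difference. They would need to differ systematically by several degrees, in a pattern that happened to follow knockdown and rescue, which is implausible with the same perfusion. The size of the effect, and the mix of retrieval routes, could differ at 37 °C, but that limits extrapolation without undermining the comparison.

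I also ask whether knockdown neurons might simply release more and overload retrieval. If so, I would expect the gap to shrink with short trains, where there is spare capacity. A similar proportional slowing from 25 to 300 action potentials argues against that, while the rescue makes an off-target effect unlikely.

I would conclude that Epsin1 is needed for the normal rate of vGlut1 retrieval after stimulation in these cultures, most probably at the internalisation step. A decay constant 1.5 times longer corresponds to a rate about one third lower across the loads tested at 10 Hz and 30 °C. Retrieval still proceeds, whether through residual Epsin1 or other adaptors, so the result establishes a substantial contribution without showing that Epsin1 is indispensable.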